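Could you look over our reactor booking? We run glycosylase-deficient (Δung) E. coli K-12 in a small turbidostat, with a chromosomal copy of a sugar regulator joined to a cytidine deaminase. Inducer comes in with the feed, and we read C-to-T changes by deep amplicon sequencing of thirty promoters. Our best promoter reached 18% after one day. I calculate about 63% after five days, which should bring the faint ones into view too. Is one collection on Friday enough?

Friday's sample could well be below 18%. Your calculation assumes that edited lineages divide as fast as the rest, but a turbidostat steadily washes out slower growers. Editing can crest after about a day and drop across promoters under continued induction, probably because carriers also acquire costly mutations.

Collect pellets at 6, 12, 18, 24, 36 and 48 hours from three independent runs, with parent, no-fusion and deaminase-only controls. Plot the most edited base of several strong and weak known targets, then run the full panel on the time point where they peak. If you can collect only once, choose 24 hours, recognizing that the optimum in a reactor may differ.

Log generations too. Without fresh edits, a fractional growth deficit s scales the edited odds by 2^(−sg), so a 5% deficit halves them in twenty generations. If turnover is rapid, switch to inducing at an OD600 near 1.0 with fivefold dilutions every 12 hours. That limits competition, although you will still need the time course.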